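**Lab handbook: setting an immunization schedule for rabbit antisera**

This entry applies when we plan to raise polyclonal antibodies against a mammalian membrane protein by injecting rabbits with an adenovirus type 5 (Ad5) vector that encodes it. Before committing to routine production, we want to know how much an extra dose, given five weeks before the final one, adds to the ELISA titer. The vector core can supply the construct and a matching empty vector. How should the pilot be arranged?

The usual pilot compares two doses of construct with empty vector followed by construct, but the empty vector can itself change the response to the final dose. In mice, prior Ad5 usually lowers or eliminates antibody and CD8 responses to an antigen subsequently encoded by Ad5, which inflates the apparent value of priming. In rabbits, treat this as a risk to check.

1. **Randomize Ad5-naive rabbits to four groups.** Give A the construct twice, B buffer then construct, C empty vector then construct, and D buffer twice. B matters most, because it represents what we would actually do if we dropped the early dose.

2. **Match the injections.** Keep dates, route and volume alike, and use equal particle doses wherever vector is given. Dose and route can alter suppression.

3. **Bleed two weeks after the second injection and at the intended harvest.** An early difference may not persist. Use D to establish assay background.

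4. **Calculate A−B from mean log titers.** This is the whole benefit of the early dose. Back-transform it to obtain a fold change.

5. **Split that benefit into C−B and A−C.** The first is the effect of vector exposure, and the second is what the encoded protein adds beyond it.

6. **Give C−B a confidence interval and a two-sided test.** Findings vary between labs, and antibodies occasionally increase after prior Ad5. If C is below B, the usual pilot overstates the benefit, and if it is above B, the pilot understates it. A narrow interval around zero indicates little bias, provided titers exceed the detection limit.

7. **Repeat the calculation for any other readout.** An unaffected ELISA titer does not establish that CD8 responses are unaffected.

8. **Choose the schedule from A−B at harvest.** Adopt two doses if that gain justifies the additional vector, handling and five weeks of housing.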